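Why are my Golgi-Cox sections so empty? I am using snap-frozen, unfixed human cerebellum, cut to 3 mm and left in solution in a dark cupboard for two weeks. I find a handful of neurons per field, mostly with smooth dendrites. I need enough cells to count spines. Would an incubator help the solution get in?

Go colder. Unfixed brain digests itself once thawed, so your neurons are probably decaying before the stain arrives, and an incubator would hasten that. Put a new, barely thawed piece into prechilled solution and keep the jar in ice water, in darkness, for about 30 days. Renew with cold solution after one day, then roughly weekly. Expect several times as many neurons and many more spines, though somewhat shorter visible dendrites. Allow the whole month, because spines fill slowly. The evidence is limited, so compare with your cupboard-stained tissue from the same donor.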